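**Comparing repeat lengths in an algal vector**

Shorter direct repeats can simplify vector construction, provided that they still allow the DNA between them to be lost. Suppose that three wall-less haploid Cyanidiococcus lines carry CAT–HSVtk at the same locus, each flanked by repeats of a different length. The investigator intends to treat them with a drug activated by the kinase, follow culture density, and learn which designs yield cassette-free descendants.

Growth can indicate excision only if cells retaining the cassette die. Ganciclovir meets that requirement in Galdieria, but in Cyanidiococcus it causes only slight inhibition. All three lines would grow, whether or not their repeats had recombined.

Run the comparison with 5-fluoro-2′-deoxyuridine (5-FdU), whose phosphorylated product blocks thymidylate synthase. Inoculate each line and wild type into chloramphenicol-free MA, with and without 10 µg/mL 5-FdU. Support for this concentration is limited to one genetic background, so bracket it in twofold steps when the strain or medium is new.

After a week, the treated cassette lines should be largely dead and wild type alive. This reading shows that selection is working, but it is too early to judge the repeats. Look for recombinant outgrowth near day 21.

Credit a design only after isolated clones give the excision product with flanking primers, give no product with cassette primers, and fail to grow in chloramphenicol. Density alone cannot distinguish excision from a mutation that disables the kinase.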